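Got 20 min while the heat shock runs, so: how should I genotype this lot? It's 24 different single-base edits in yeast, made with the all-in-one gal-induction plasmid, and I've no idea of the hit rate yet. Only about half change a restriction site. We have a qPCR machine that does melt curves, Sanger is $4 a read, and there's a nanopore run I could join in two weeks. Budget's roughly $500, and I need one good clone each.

I'd use colony PCR and Sanger in rounds, sequencing more only for edits you're still missing. At a 50% hit rate, that averages 48 reads, or about $200, and every keeper needs sequencing anyway.

1. Check where your donor is before plating. If it's on the plasmid, select on glucose and then induce in selective galactose for a day or two. If it's co-transformed linear DNA, induce straight after recovery, before it is lost.
2. Order primers today for 400 to 600 bp products, outside the donor homology and at least 100 bp from the edit. If you need 24 new pairs, they could take about half your budget.
3. Count the GAL1 promoters on the map. If the nuclease and guide each have one, the copies can recombine and tend to give large, unedited colonies. In that case, plate sparsely on selective galactose, wait four to five days and favor small, well-separated colonies, including a few large ones in the first round to check that size helps with your vector. Otherwise, pick a range of sizes. Save eight per edit, noting their sizes, and streak for single colonies, because induced colonies are often mixed.
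4. Boil a speck of each in 20 µl of 20 mM NaOH for 10 minutes and use 1 µl per 25 µl PCR. Clean up and sequence one clone per edit in one direction, which costs $96 and gives you a rough hit rate.
5. If about half or more are right, keep sequencing one more clone for each missing edit. If fewer are, or primers have eaten the budget, prescreen by digest wherever a site changes and you already have the enzyme.
6. Below about 20%, move the remaining edits to the nanopore run. Amplicons from different loci can share a barcode, so eight barcodes cover eight clones each, provided that edits in the same amplicon stay in separate pools. Check the barcoding cost first.

I'd skip melt curves. Single-base calls need proper high-resolution melting and some tuning, and A/T or G/C swaps barely shift the peak.

Reject traces with double peaks at the edit, then cure the plasmid from each keeper on YPD and freeze it. If an edit fails in all eight clones, check that it actually blocks recutting before you screen more.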